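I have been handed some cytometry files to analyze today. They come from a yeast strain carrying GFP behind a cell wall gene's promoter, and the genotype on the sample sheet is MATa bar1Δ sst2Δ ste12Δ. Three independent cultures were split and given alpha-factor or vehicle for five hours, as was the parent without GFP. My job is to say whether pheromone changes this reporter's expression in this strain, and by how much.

Pheromone can increase reporter protein per yeast cell about three- to fourfold in sensitized strains, whichever promoter drives it. When that happens, a raw ratio is the product of specific regulation and a general boost. I would then divide fluorescence by side scatter and compare the result with matched constitutive reporters before saying anything about the promoter.

Does that apply here? The boost arises when pheromone signaling acts through Ste12, and it coincides with shmooing. The bar1 and sst2 deletions make me think of it, and a far1 deletion would have offered no protection. But this strain lacks STE12, which the boost requires. There is no such factor to divide out, so I have no reason to request new control strains. The ordinary treated-to-vehicle comparison is the right analysis.

1. I will exclude debris and clumps, apply the same gates throughout, and check that the signals lie within the detector's range.
2. I will take each sample's median GFP fluorescence on a linear scale.
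3. I will subtract the median of the parent given the same treatment, which leaves the reporter signal F. If the vehicle signal barely exceeds background, I will report a difference, since a ratio would be unstable.
4. For each split culture, I will calculate R = F(alpha-factor)/F(vehicle).
5. I will average the three log ratios, calculate a confidence interval, and convert back to fold changes. The cultures are my replicates, however many cells were counted.
6. I will read a ratio clearly above or below one as increased or decreased reporter expression. If the interval includes one, I will report no detectable change and show how wide it is.

My summary will give the fold change as measured, along with the genotype and exposure time. If there is a response, measuring mRNA would be the usual way to confirm it at the transcript level.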